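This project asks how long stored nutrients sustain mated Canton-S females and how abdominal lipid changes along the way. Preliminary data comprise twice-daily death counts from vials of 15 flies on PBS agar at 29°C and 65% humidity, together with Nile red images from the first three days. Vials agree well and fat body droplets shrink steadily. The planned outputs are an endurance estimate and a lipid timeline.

The usual first choice would be to report median PBS survival as reserve duration. We will not, because PBS can shorten life by days relative to what reserves permit, even when droplets shrink.

Our primary estimate will instead come from new cohorts on holidic mineral agar. Subject to checking the original formula, each litre will contain 20 g agar, 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Buffer and individual mineral stocks will follow autoclaving. We will replace vials on alternate days, treating ten days as the likely upper range.

Because supporting evidence is narrow, we will compare Kaplan–Meier curves with PBS, water and pH-matched acetate-free controls, applying no correction factor.

Imaging will extend through at least day seven to capture declining oenocyte lipid and small droplets appearing in adjacent fat body. Any claim of exhaustion will require triglyceride and glycogen measurements from dying flies.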